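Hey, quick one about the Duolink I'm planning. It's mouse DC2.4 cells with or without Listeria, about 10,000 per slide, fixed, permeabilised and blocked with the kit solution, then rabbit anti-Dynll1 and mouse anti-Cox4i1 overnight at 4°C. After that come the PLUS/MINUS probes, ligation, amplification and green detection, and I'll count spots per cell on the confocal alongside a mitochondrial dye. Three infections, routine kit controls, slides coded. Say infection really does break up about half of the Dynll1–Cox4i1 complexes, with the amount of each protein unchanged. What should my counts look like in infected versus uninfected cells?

You should see roughly half as many spots per cell in the infected samples. If uninfected cells average 40, for example, expect something in the low twenties after infection, with the lost spots coming mainly from on or beside the mitochondria.

A spot forms when a PLUS and a MINUS probe sit within roughly 40 nm of each other, allowing a DNA circle to be ligated and amplified. Only a fraction of complexes yield a spot, but that fraction should be similar in identically processed samples. Halving the complexes therefore roughly halves the specific signal, provided the spots are separate enough to count.

I did wonder about antibodies or probes sticking nonspecifically and giving spots without a complex. To hide your effect, that background would have to rival the real signal, or rise enough with infection to replace what was lost. One stray antibody isn't sufficient, though, because both probes must land together, so background in blocked samples is usually low. Both groups also get the same reagents, and your routine controls will show how much the probes or either primary alone contribute. As an illustration, 38 real spots plus 2 background spots would become 19 plus 2. That leaves you at 53% of the uninfected count instead of 50%, which makes no difference to the conclusion.

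With the amount of each protein unchanged, the drop won't simply reflect having less antigen to detect. Individual cells will vary a good deal, partly because they carry different numbers of bacteria, so expect overlapping distributions with clearly shifted means. Average the spots per cell for each condition within each infection, and compare those three pairs as your replicates. I'd go ahead as planned and expect an infected-to-uninfected ratio near 0.5, or slightly above.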